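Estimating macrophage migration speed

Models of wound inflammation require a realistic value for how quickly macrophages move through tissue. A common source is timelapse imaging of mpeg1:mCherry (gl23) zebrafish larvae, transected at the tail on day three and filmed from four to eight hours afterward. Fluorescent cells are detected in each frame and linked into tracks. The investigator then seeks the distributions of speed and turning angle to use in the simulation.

Film larvae that also carry mpx:GFP (i114), and fit macrophage parameters only to red cells lacking green cytoplasm. The gl23 transgene marks some neutrophils, which can account for roughly one red cell in four around six hours. Because they move faster and straighter, pooling all red tracks exaggerates macrophage speed and persistence as well as number. Examine each tracked cell in single slices, assigning it to neutrophils if both colors fill it uniformly. Retain cells with green inclusions alone. The overlap varies between lines and injuries, so measure it in each condition.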